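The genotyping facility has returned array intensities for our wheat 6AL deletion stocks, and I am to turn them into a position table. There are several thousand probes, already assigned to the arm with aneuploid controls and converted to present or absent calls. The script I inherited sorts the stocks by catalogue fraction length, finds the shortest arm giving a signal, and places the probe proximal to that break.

That rule lets one positive overrule every other stock. An array reports whether DNA is present, just as PCR does, and cannot tell me where it is attached. If a short arm has kept an unseen piece of its tip, as 4AL-13 has, the script will drag that whole block of probes toward the centromere.

I need to use each probe's full row. I will count a violation whenever a shorter arm is positive and a longer arm negative, then rearrange the stocks to minimize the total. The catalogue supplies only my starting order.

Next I will examine what reordering cannot fix. Scattered conflicts go back for retesting. A block of probes present in one heavily deleted stock but missing from several longer ones points to a retained fragment. That block gets its own bin, positioned from the remaining stocks.

The revised rule will call a probe proximal to a break only when that stock and all longer ones give signal. I will then compare the bins with assembly coordinates, remembering that fragments without probes remain invisible.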